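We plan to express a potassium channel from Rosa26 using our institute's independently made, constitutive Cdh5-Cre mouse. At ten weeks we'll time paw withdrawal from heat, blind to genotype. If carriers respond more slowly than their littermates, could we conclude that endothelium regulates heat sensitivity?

You would be letting one marker vouch for a cell type. Markers earn their reputations in a few settings, and whatever else they select gets credited to the advertised target. The protein MPP8, for instance, is used to locate the silencing complex HUSH, yet also binds the genome without it.

Here, vessels could get credit for quietened neurons. Another constitutive Cdh5-Cre, JAX 033055, recombines in nearly all dorsal root and nodose sensory neurons, probably through brief embryonic activity, while sparing sympathetic stellate neurons. Your line may differ, so cross it to a Rosa26 reporter, stain lumbar ganglia from several adults for NeuN and CD31, and count labelled neurons. Before claiming a vascular effect, repeat the heat test with Tie2-Cre, which spares dorsal root ganglion neurons, confirming endothelial expression in both crosses.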